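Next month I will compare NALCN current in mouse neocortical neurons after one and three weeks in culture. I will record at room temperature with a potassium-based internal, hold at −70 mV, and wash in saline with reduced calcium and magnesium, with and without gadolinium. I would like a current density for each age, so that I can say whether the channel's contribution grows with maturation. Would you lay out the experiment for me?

Build it around a voltage series in every cell. In these cultures, the gadolinium-sensitive response is inward at −80 mV and below, small at −70 mV, and reverses near −60 mV. One possible explanation is that outward current masks NALCN, although neither component has been identified. An age difference at your holding potential therefore need not be a difference in NALCN.

Put 1 µM TTX in every bath, since voltage-gated sodium channels carry roughly nine-tenths of the net response at rest. Deliver 50 ms pulses from −70 mV to levels between −100 and −50 mV, and average each pulse's final 5 ms. Run the series with both divalents at 1.1 mM and then at 0.2 mM, and repeat the pair in 10 µM gadolinium. At each voltage, take the low-minus-normal current and subtract the corresponding difference in gadolinium. Call the result D.

Inspect each age separately. A straight line heading to zero near 0 mV lets you read D at rest. Reversal far below that, or outward current that changes during the pulse, marks a mixed response. Then calculate 0.7 × D(−100), which scales the apparently least contaminated reading to the resting driving force, assuming reversal at 0 mV. Divide by capacitance for density.

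That figure can err either way. Additional inward currents would raise it, whereas loss of conductance with hyperpolarization, which NALCN sometimes shows in cell lines, would lower it. Check that D/V flattens at the most negative pulses and that the inward current doesn't decay during them. Either failure leaves the estimate unresolved, and passing doesn't guarantee the same conductance at rest.

Track your seals too, because weak ones leak more in low calcium and that leak is blocked by gadolinium.

For mixed responses, present net and scaled densities together at each age. Attribute a change to NALCN only if the checks pass and knockout or knockdown confirms it.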